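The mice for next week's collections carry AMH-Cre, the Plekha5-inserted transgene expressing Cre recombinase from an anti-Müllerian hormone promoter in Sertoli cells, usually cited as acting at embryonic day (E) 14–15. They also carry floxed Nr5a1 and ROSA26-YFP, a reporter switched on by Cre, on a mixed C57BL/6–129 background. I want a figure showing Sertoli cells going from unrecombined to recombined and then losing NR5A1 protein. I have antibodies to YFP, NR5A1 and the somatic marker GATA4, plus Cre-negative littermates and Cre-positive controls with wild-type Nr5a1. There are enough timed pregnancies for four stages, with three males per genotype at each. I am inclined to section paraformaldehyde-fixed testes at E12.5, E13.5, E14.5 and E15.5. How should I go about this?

The first panel of your figure needs Sertoli cells that have not yet recombined, so everything depends on when Cre really starts. The quoted E14–15 tells you when it is known to be working, which may be later than its onset. Sertoli cells differentiate at about E11.5, and endogenous Amh is well expressed by E12.5. The Plekha5 insertion site could shift the transgene's timing, but you cannot count on a two-day delay. If Cre follows its promoter, and excision and YFP accumulation take roughly half a day to a day, E12.5 testes could already contain labelled cells, with NR5A1 largely gone by E13.5, although findings on such early activity in this line are mixed across labs. You would then have no clean starting point and two redundant late stages.

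NR5A1 itself activates the Amh promoter, so deleting it could turn down Cre. That should not spoil the sequence, because excision is permanent and YFP then runs from ROSA26 independently. The reporter and Nr5a1 may recombine at slightly different times, but you are staining for the protein directly.

Losing NR5A1 also threatens Sertoli identity and survival, which makes E15.5 less attractive, since the cells you want to show may be disappearing. Your Cre-positive, wild-type controls will separate that from Cre toxicity. GATA4 labels interstitial cells as well as Sertoli cells, but position within cords distinguishes them from E12.5, and neighbouring Leydig cells provide a useful positive control for NR5A1 staining. Before cords form, absence of YFP throughout the GATA4-positive gonad would establish your baseline.

The mixed background adds some variation in developmental pace, and littermates can differ by several hours. That could blur adjacent stages, but is too small to make E12.5 a dependable negative.

I would collect at E11.5, E12.5, E13.5 and E14.5, dropping E15.5. I think early recombination is more likely than not, and E14.5 should still capture protein loss. Because E11.5 gonads cannot be reliably sexed by eye, identify males by PCR, and count tail somites so that your youngest embryos are properly matched.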